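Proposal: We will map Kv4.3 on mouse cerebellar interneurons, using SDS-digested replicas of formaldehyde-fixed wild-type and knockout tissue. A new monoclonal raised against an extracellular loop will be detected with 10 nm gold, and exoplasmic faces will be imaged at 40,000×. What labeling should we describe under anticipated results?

Review: The surface to be searched has been selected before anyone has seen this antibody on a replica. Immunogen location is a reasonable guide, but it doesn't guarantee the labeled side after processing, and a search confined to one side cannot correct itself.

Extracellular epitopes normally label the exoplasmic face. However, K57/1, raised against an outer loop of the related Kv4.2, specifically labels the protoplasmic face in fixed rodent amygdala. That is one unexplained case, so it justifies only a suspicion here. If your antibody did likewise, you would wrongly report little or no channel.

State that exoplasmic labeling is predicted, and that the face will be determined in a pilot. Examine both faces, compare with an antibody to an intracellular region of Kv4.3, and cross-check by immunoperoxidase in permeabilized sections. Accept protoplasmic labeling if it matches the second antibody and is absent from knockouts, then map whichever face carries the specific signal.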